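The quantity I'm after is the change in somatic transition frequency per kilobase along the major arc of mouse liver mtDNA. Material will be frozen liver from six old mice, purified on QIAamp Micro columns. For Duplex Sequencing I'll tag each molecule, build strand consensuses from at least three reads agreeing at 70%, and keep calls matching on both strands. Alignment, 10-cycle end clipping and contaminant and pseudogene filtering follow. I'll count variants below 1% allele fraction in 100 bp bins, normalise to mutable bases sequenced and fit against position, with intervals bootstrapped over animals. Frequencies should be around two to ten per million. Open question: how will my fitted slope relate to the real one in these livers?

At two to ten mutations per million bases, the error floor deserves a look: could residual artefacts draw a gradient of their own? A false call needs matching errors on both strands, which puts the background at roughly one per ten million or lower, some twentyfold or more beneath the signal. The main ways around that safeguard are damage copied across during end repair and misassigned nuclear pseudogene reads, and the clipping and filtering address both. Whatever survives would also have to rise or fall steadily over about 11 kb. An even background only lifts the intercept, and even one that climbed from zero to the full error floor would add only about 0.01 per million per kilobase. A real rise of a few per million across the arc would be tens of times steeper.

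The fitted slope should therefore match the real slope in these livers, in direction and approximate size, within sampling error. I'll report it as transitions per million mutable bases per kilobase, with the bootstrap interval across the six mice.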